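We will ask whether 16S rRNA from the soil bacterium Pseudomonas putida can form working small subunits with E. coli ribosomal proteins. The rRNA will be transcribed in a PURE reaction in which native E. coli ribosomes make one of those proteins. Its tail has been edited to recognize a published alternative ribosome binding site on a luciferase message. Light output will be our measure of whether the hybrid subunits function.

Hybrid subunits may be weak, so even slight translation by native ribosomes could pass for success. We will therefore qualify the reporter first. Experience with published orthogonal Shine–Dalgarno (SD) sites varies among labs, from no detectable leak to about a tenth of normal expression.

Native and engineered subunits will separately receive the candidate reporter and a normal-SD version, alongside blanks lacking 16S. We will calculate:

Leak = native output on the candidate / native output on the normal reporter.

Discrimination = engineered output on the candidate / native output on the candidate.

A quiet published pair will be retained. Otherwise, we will try complementing both the standard strong SD and the 16S anti-SD, preserving antiparallel pairing and start-codon spacing and supplying purified bS1. This can lower leak to background, around 2%. That figure rests on one E. coli system, so we will remeasure both ratios with our hybrids and leader.

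We require only that native ribosomes ignore the reporter. The hybrids may translate other messages. Activity will be credited to them only if omitting their 16S template returns luminescence to background.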